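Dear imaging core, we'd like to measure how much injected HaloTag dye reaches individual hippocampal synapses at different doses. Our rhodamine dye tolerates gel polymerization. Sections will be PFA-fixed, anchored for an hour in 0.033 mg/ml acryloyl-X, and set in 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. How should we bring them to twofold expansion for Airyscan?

Most users worry about radicals destroying the fluorophore, but your choice of dye covers that. We would look instead at what keeps it in place. A signal that rides on another molecule is vulnerable to anything that frees that molecule. Yours rides on protein, so the usual protease or hot SDS could remove some, and you would underestimate delivery and perhaps choose a needlessly high dose.

We suggest using neither. Polymerize for an hour at 37°C, trim, and wash in pure water three times, an hour per wash. In this formulation, unsoftened brain can double without cracking and swells little further. PBS would leave it too small.

Not every lab gets intact sections in water, for reasons still unclear. Please send one spare first, so that we can look for damage and compare landmark spacing and total background-subtracted signal before and after.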